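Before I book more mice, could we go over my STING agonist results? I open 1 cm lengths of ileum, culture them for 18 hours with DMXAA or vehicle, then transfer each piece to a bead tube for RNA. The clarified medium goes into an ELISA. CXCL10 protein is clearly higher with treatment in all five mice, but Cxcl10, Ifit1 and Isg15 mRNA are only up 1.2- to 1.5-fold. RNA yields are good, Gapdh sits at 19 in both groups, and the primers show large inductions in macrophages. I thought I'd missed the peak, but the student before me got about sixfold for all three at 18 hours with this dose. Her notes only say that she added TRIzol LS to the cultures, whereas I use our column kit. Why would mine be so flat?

My best bet is that you're leaving the responding cells in the well. TRIzol LS is designed for liquid samples, so she probably lysed tissue, medium and shed cells together. Ileum sheds villi overnight, along with their immune cells, and STING activation can increase this. Lifting out the tissue and clarifying the medium would discard them, while the remaining wall still gives good yields and normal Gapdh. Which part responds depends on the stimulus, so check this for DMXAA.

Ask her exactly what she harvested, and extract any clarification pellets you've kept. Otherwise, use one mouse for replicate vehicle and DMXAA wells, comparing tissue alone, shed material alone and the whole culture in three volumes of TRIzol LS. Match the pieces for Peyer's patches, since villi from patch-bearing segments can respond more strongly. Collect shed material with a wide-bore tip, spin the medium plus a well rinse at 500 g for five minutes at 4°C, and lyse anything stuck to the plastic too. If the pellet shows the induction, extract it separately from now on, since pooling with tissue dilutes the response. You can keep your columns and ELISA.

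Timing comes second, since CXCL10 protein persists after its mRNA falls, although her 18-hour result argues against it. Include a four-hour pair from the same mouse, and switch to that harvest if only it responds strongly. If everything stays flat, test your DMXAA stock on mouse macrophages. I'd hold off booking the full cohort until after this pilot.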